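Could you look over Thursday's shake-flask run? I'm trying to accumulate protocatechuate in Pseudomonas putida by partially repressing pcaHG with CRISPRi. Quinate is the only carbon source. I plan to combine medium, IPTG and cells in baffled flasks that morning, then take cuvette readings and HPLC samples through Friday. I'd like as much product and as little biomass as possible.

Hold back the IPTG until your cuvette readings show early exponential growth on quinate. Repression begun at inoculation can be weaker, whereas waiting may nearly halve the lowest growth rate and leave more carbon as product.

Plot ln(OD) as you sample, and dose when it starts rising linearly. Make sure log2(usual final OD / current OD), after blank subtraction, is above three, since the cells must dilute their existing enzyme.

This isn't established for pcaHG, so also run flasks on your original schedule and compare product per quinate consumed.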